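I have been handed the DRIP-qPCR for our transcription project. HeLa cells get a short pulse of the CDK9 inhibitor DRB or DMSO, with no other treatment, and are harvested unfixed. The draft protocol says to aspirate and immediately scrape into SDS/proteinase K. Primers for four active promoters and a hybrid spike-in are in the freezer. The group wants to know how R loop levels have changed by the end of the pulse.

I should lyse immediately, as drafted. The question I ask about any drug pulse before DRIP is whether the treatment leaves DNA cut at the moment the detergent arrives. With camptothecin or another reversible Top1 poison, it does. SDS denatures the trapped enzyme, and the remaining nicks seem to let nearby hybrids escape during extraction. In that case I would wash and allow roughly 15 minutes for resealing.

These cells receive only DRB. It inhibits a transcriptional kinase and does not trap Top1 on DNA, so there is no drug-stabilized cleavage complex to reverse. A washout would actually hurt, because DRB inhibition lifts quickly. Transcription would restart, and hybrid levels could move back toward baseline before I collected them.

I will stagger the dishes to keep exposures equal and scrape each one as its timer ends. The spike-in goes in before immunoprecipitation, and RNase H-treated aliquots will check specificity. For each promoter, I will divide percent input by the spike-in's percent input and report DRB relative to DMSO.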